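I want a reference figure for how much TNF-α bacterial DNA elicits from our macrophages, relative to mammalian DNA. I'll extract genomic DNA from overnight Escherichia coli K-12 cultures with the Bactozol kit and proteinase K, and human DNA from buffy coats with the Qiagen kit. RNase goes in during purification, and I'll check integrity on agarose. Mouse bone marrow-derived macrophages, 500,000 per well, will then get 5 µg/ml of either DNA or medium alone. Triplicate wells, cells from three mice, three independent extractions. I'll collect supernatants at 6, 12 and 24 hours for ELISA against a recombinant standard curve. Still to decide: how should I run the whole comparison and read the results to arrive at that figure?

What else comes through with the E. coli DNA? Lipopolysaccharide readily copurifies, survives proteinase K and RNase, and goes unseen on the gel. Even 0.1% by mass would give 5 ng/ml, enough to drive strong TNF-α release, possibly exceeding the DNA's effect. The human DNA lacks this burden, and repeat extractions would all reproduce it. As planned, I would probably overestimate the bacterial DNA response substantially.

I should therefore clean both DNAs with Triton X-114, reprecipitate them and measure residual endotoxin, aiming for below roughly 0.01 EU/ml in the well. Each preparation then needs intact and fully DNase-digested arms, plus an enzyme-only control. Activity surviving digestion indicates contaminants, including lipoproteins that an endotoxin assay misses. TLR9-deficient macrophages would confirm the DNA dependence.

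Once the digests read near medium alone, I will average wells within each mouse and extraction. My reference figure will be intact minus digested TNF-α, in pg/ml at each time, for cleaned bacterial versus human DNA, given as a difference because the human value will probably be near zero.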